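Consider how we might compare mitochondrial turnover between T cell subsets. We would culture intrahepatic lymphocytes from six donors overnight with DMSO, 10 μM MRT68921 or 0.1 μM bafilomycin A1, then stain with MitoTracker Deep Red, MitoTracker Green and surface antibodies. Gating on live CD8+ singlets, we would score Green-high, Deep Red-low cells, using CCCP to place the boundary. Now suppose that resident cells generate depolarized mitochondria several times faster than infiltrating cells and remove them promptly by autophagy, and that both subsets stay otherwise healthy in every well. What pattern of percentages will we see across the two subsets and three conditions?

Picture a resident cell overnight in DMSO. Its mitochondria depolarize often, but each is soon engulfed and digested, so little damage is present when the dyes arrive. In MRT68921, engulfment stalls and damaged mitochondria accumulate hour by hour. In bafilomycin, they are engulfed but remain undigested, still binding Green while taking up little Deep Red. An infiltrating cell meets the same blocks but builds its backlog more slowly.

Could the cell instead be depolarizing because it is dying? Early apoptotic cells can pass a viability gate, but they would need to be numerous and concentrated among treated residents, which your premise of healthy cells excludes. Could it clear the backlog during washing and staining? MRT68921 inhibition may ease, but an hour or so, partly spent cold, is unlikely to undo a night's accumulation.

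You should therefore see low, fairly similar percentages in both subsets with DMSO, perhaps slightly higher in residents. Both inhibitors should produce a marked rise in residents and a smaller rise in infiltrating cells. The two drugs need not match, and the subset ratio need not equal the ratio of rates, because each cell must accumulate enough damage to cross your gate. The increase over DMSO reveals the faster turnover.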